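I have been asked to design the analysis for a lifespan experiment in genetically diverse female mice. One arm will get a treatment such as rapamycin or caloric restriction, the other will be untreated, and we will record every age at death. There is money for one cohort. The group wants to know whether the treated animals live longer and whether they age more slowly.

My cohort can answer the first question with Kaplan–Meier curves and a Cox hazard ratio. That ratio averages over age, so it cannot answer the second.

I could fit the Gompertz hazard, h(t) = a × exp(bt), and call a smaller b slower aging. But in these mice, both treatments can divide their benefit quite differently between baseline a and slope b in cohorts with different food and housing. Matching hazard ratios and a tiny P value do not prevent that.

If I show parameters, it seems sensible to fit from treatment onset and plot each arm's age-binned log hazard against its line. I will refit with entry after the first 10% of deaths, then separately with censoring once 90% have died. A poor fit or a changed reading means showing curves and age-specific hazard ratios instead. Otherwise, I will give both parameters with intervals for this cohort.

A label needs the same split in independent animals, and covers only the conditions where it recurs. I will write up survival and leave the treatment unclassified.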